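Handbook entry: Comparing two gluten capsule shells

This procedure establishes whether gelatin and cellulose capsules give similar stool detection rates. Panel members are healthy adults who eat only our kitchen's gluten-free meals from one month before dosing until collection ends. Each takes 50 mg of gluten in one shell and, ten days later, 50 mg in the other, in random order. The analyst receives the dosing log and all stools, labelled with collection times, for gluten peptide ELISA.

1. Read the amounts and dates in the log. After grams of gluten or a normal diet, peptides can return a week or more later despite intervening negatives, which makes a subsequent dose hard to score. Here, normal eating ended a month earlier and both doses are 50 mg. That amount is excreted over roughly three days, so ten days is ample and ordinary scoring applies.

2. Homogenise each stool and assay two aliquots, because peptides may be unevenly distributed.

3. Confirm that the last stool before each capsule is negative. This is the routine baseline check for accidental exposure.

4. Score a capsule as detected if any stool is positive 0.5–3 days after it. No other dose has a window covering that period, so the result belongs to that capsule. The window rests on limited evidence, so note any later positives separately.

5. Report the fraction detected for each shell, with no carryover adjustment. Compare the shells with an exact McNemar test, because each person supplies a pair of results.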